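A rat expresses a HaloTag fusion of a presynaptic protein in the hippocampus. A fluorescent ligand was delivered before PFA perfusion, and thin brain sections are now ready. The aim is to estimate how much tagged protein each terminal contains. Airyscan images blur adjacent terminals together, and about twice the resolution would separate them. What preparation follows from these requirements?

Start with what produces the signal. Summed intensity is proportional to N × L × R, where N is the protein count, L the labeled fraction and R the fraction retained. Only protein links dye to gel, so customary softening with protease or hot SDS can lower R by an unknown amount, mimicking lower N.

The required enlargement is just twofold, which intact brain can reach in a suitable gel. Therefore omit softening. Water gives only about twofold in the following formulation, so substituting PBS would sacrifice resolution.

Anchor for 1 hour in PBS with 0.033 mg/ml acryloyl-X. Shake on ice for 30 minutes in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO. Polymerize for 1 hour at 37°C, trim, and give three 1-hour pure water washes.

Volume rises by 2³, so estimate R from background-subtracted sums over matched regions before and after. Outcomes vary between laboratories, and this recipe comes from mouse, so check one rat section for retention, expansion and cracks.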